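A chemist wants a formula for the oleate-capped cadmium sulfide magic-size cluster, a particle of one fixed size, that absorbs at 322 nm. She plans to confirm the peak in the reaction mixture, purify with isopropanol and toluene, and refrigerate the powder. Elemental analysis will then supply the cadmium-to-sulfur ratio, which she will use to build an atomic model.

Elemental analysis averages everything in the vial. Purifying these clusters this way sometimes generates ordinary quantum dots, which would distort the formula. Cooling can also convert them to another structure, absorbing at 311 nm. Because laboratories disagree in their results, she must examine her own powder.

She should compare absorption spectra of the mixture, fresh powder, stored powder and a portion kept alongside the analyzed sample. Absorption beyond both peaks calls for trying quicker drying, or using the workable phenylacetic acid coating, then rechecking. A shift calls for trying shorter storage. She should model only material whose spectra agree.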